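Dear colleague,

To find where a ligand binds a membrane complex, biochemists label the complex, partly digest it and recover it from a centrifuge gradient. A heavily labelled piece can stay near the top, possibly freed by detergent, while the main peak looks normal. A convincing fraction, in other words, can be an incomplete one. That brings me to your project.

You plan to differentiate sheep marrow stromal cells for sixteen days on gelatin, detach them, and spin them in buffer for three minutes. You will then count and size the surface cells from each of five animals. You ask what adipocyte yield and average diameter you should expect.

You too will sample one position after a separation, so anything that travels differently goes unrecorded. Your surface layer is their peak, and sinking adipocytes would be their missing piece, though the physical cause differs. I suspect that your yield will read low, and your average diameter perhaps high.

I can't offer numbers, because cultured adipocytes sometimes float and sometimes pellet, and the reason remains open. Human marrow cultures can give a floating layer, while six-day mouse OP9 cultures send even cells above 35 µm to the bottom.

On your first harvest, keep everything. Count and size nucleated, lipid-rich cells above and in the pellet, alongside an unspun sample, and take your yield and average from that sample. For purified cells, collect and wash whatever layer forms, turning to gentle size sorting if the adipocytes sink or you need defined diameters.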